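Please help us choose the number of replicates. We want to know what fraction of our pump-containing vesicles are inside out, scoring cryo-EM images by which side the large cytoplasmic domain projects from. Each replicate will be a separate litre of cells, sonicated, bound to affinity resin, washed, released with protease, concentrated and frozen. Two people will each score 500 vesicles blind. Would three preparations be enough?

Reply: All your replicates share one route to the grid, and it never parts the large objects from small companions. Repetition measures random variation, but a background present in every sample limits every sample, and may hide one category more than another.

In these eluates, residual proteins, protease and fragments probably add such a background. I suspect that many vesicles would be unscorable. If domains inside the lumen are harder to see than those outside, you would overestimate the inside-out fraction, and three preparations could agree closely on the wrong figure.

So settle image quality first. Vesicles made from cells can image poorly even off a thoroughly washed resin. A size-exclusion run can give much better contrast and distribution, probably because smaller matter trails behind the vesicles, which come through together.

For each preparation, inject 0.5 ml of concentrated eluate, cleared at 10,000g for 2 minutes, onto a Superose 6 Increase 10/300 at 4 °C. Pool the void at roughly 8.5–9 ml, concentrate to 30 µl and plunge immediately. With the first, have your scorers also read pre-column grids at equal vesicle concentration and similar ice thickness. If background is limiting, the void sample should leave fewer vesicles undecided. Then use the spread among three column-purified preparations to judge whether you need more, but report the fraction for captured vesicles only, because the resin selects those with the tag facing outward and neither the column nor replication removes that bias.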